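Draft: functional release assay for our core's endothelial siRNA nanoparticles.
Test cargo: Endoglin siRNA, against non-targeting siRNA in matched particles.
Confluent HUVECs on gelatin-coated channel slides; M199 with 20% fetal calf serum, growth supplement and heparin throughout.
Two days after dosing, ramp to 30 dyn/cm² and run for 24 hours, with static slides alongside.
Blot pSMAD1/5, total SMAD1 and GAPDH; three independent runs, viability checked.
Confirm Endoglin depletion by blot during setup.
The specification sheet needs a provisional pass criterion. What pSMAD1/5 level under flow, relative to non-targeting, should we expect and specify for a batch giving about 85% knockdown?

An 85% loss of Endoglin translates into a predictable fall in pSMAD1/5 only if Endoglin limits signalling under these particular conditions. Is its contribution the same in every flow experiment? There is good reason to doubt it. Endoglin is a co-receptor that helps ALK1 respond to BMP9 and BMP10, and its importance can change with both ligand supply and shear.

The medium contains 20% fetal calf serum, which supplies BMPs in amounts that vary by lot. Flow sensitises cells to scarce ligand, but with abundant ligand, ALK1 may signal well with little Endoglin. Nor is 30 dyn/cm² for 24 hours interchangeable with gentler or briefer flow. By then the cells have adapted, and feedback through inhibitory SMADs may have narrowed any early difference. A well-silenced culture could plausibly give nearly the same signal as the non-targeting control.

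Would the existing controls protect against rejecting such a batch? Matched particles account for carrier effects, viability checks cover gross toxicity, and total SMAD1 separates phosphorylation from abundance. Static slides reveal whether flow changes the signal. None of these makes that signal depend on Endoglin, and the setup blot establishes only that the protein is depleted. The risk is that good particles fail because the readout is insensitive to their cargo.

I would therefore specify no pSMAD1/5 ratio yet. Base provisional release on Endoglin protein, for example at least 75% depletion relative to non-targeting at harvest, as a working tolerance around your 85% target.

Before pSMAD1/5 goes on the sheet, use the three planned runs to test a batch with confirmed knockdown in this exact medium and flow regime. If pSMAD1/5 relative to total SMAD1 falls clearly beyond the variation between runs, derive the limit from those values. If it stays near control, drop it as a release measure and keep Endoglin depletion as the criterion.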